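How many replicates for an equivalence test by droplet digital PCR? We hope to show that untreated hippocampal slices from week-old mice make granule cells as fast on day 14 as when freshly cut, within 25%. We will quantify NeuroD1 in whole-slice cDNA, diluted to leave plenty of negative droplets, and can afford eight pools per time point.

Best answer. Droplet saturation would be the standard objection, but your dilution handles it. What replication cannot repair is a proxy used outside the conditions that justified it. A gene tied to one developmental stage in vivo may become uncoupled from it in culture, and more samples then just tighten the interval around the wrong quantity.

Your test could declare NeuroD1 equivalent when neuron production is nowhere near. By qPCR, this transcript can stay around baseline for two weeks in such slices while production declines roughly 90%. Droplets count the same molecules, so I would expect the same problem.

Spend the pools on DCX and Hes5, with four each at days 0, 3, 7 and 14. The qPCR figures, which are thinly supported, suggest half of baseline by day 3 and 20–30% later. Neither converts into a production rate. For that claim, pulse sister slices with BrdU for 48 hours from day 0 or 14, wait another 14 days, and base your power calculation on BrdU/Prox1 counts.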